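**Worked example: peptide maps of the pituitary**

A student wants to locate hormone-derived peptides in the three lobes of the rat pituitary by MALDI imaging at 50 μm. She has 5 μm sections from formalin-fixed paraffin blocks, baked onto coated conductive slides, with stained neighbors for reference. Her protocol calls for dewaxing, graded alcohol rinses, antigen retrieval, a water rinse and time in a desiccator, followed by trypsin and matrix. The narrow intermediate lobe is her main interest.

Dry the rinsed slides in the desiccator, just as the protocol says. Once no moisture remains, spray the trypsin evenly, digest in a humid chamber and apply the matrix.

The choice of drying method depends on how much stress a specimen can bear. Liquid evaporating from small pores exerts capillary pressure, which is the likely reason that delicate, unfixed cryosections, such as those of planarians, crack after washing. Such specimens benefit from being carried wet from isopropanol into a critical point dryer, where supercritical CO₂ is removed without a meniscus.

These pituitaries, however, were fixed in formalin. Their proteins are cross-linked, and the thin sections are bonded to their slides. Material prepared in this way routinely tolerates rinsing and ordinary drying, so the fragility that would justify special equipment is absent.

The student's attention is better spent on uniform digestion and on avoiding large droplets, which could carry peptides between lobes. She can then register the ion images to the stained sections and interpret the intermediate lobe in the normal way.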